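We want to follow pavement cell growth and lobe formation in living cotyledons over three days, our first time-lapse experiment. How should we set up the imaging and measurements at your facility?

I'd image the same cotyledons on the confocal every 12 hours, starting one to two days after germination, when lobes are actively forming. Assuming Arabidopsis, use a fluorescent plasma membrane line, since repeated propidium iodide staining can harm the tissue.

Mount intact seedlings in a coverslip-bottomed chamber under a thin slab of half-strength MS agar, and return them to the growth cabinet between sessions. Start with a 40x water objective, 0.2 to 0.3 micron pixels, 0.5 micron z steps and the lowest laser power that gives clear outlines. Always image the same surface, save an overview to relocate your cells, and tile as they expand.

Aim for 20 to 30 cells in each of five or six seedlings, starting twice as many seedlings to cover losses. Measure area, relative growth rate, lobe number and solidity, treating seedlings as replicates. PaCeQuant in Fiji suits flat regions, while MorphoGraphX is better for curved surfaces and growth maps. PaCeQuant may miss cells as they become large and highly lobed, so check the later outlines and trace any lost cells by hand to avoid underestimating growth and lobing.

To catch individual lobes initiating, image every one to two hours over the first day, preferably on the gentler spinning disk. If chambers restrict growth, keep seedlings on plates and mount them briefly in water.

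Before booking the full series, run three seedlings through to analysis alongside unimaged controls. If the imaged cotyledons end up smaller, reduce the light or handling.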